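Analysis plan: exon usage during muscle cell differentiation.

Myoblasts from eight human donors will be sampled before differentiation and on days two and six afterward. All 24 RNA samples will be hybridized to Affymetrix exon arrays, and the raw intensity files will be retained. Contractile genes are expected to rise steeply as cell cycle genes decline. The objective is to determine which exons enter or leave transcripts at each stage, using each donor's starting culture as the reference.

Exon and gene signals will both be estimated by RMA, with all arrays processed together and no further log transformation. We will not pair PLIER exons with IterPLIER genes. The latter respond more strongly to expression, which would create apparent exon loss in contractile genes and apparent gain in cell cycle genes. Matching by donor cannot cancel an error that recurs in every donor.

For each contrast, an exon will count as detected at a time point if its DABG p-value is below 0.05 in at least half the samples. We will retain uniquely hybridizing exons detected at either time, provided half or more of their gene's exons are detected at each.

Exon-minus-gene values will be compared by paired tests. The effect size is the splicing index, SI = ΔE − ΔG, the exon's log2 change less the gene's.

Before interpreting either day, we will verify that SI is essentially uncorrelated with ΔG and tabulate calls by gene direction. A lopsided split near 90:10 that reverses between rising and falling genes will prompt a review of summarization. Reported events will require RT-PCR confirmation.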